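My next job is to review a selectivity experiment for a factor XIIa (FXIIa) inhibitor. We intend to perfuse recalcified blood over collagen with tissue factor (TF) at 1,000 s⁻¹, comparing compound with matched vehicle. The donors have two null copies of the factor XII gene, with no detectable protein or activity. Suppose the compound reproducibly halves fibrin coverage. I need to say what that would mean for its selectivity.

My first reading would be off-target activity. Is there any reason to hold back?

With ordinary donors there would be. FXIIa helps drive fibrin formation on immobilised TF at this shear, and blocking it with corn trypsin inhibitor removes more fibrin there than on collagen alone. That varies from lab to lab, so with normal blood I would check it on our rig before interpreting a drop.

But these donors make no factor XII. There is no FXIIa for the compound to inhibit, so whatever FXIIa does on this surface in other people cannot explain the loss.

I can analyse this in the usual way. I'll pair compound and vehicle within each donor, subtract treated from vehicle coverage, and report the baseline and the difference against the spread of duplicates. The experiment won't identify what else the compound hits, but I don't need that to answer the question. If fibrin halves, I'll report an off-target effect and send the compound for screening against the other clotting proteases.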